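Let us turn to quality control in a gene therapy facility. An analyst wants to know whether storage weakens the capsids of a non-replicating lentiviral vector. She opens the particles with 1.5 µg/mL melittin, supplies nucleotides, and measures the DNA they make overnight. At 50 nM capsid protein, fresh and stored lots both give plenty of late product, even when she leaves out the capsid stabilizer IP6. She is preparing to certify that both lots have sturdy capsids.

What has she actually shown? Nucleotides got in. But admitting nucleotides can take less melittin than making a core depend on added IP6. With HIV-1 at this input, doses under about 2.5 µg/mL can leave late synthesis running unsupplemented, perhaps because membrane still supports the core. Her assay could be flattering both lots.

The evidence for that threshold is slim and the mechanism is unproven, so she must test her own vector. She should hold the input fixed and run 1, 2.5, 5, 10 and 20 µg/mL melittin, each with and without 40 µM IP6, alongside controls lacking melittin or dNTPs. At every dose, she divides late copies with IP6 by late copies without. Then she chooses a dose where that ratio has levelled off high and the supplemented yield is still strong. Around 10 µg/mL is a sensible first guess.

If extra melittin lowers only the unsupplemented signal, her original dose was disrupting the membrane too little. She should settle that for both lots before saying anything about storage.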